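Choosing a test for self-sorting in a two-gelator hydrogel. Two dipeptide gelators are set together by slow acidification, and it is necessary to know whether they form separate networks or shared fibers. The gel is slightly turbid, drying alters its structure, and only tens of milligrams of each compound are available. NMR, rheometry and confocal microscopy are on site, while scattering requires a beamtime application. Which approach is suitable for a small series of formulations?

Use time-resolved solution proton NMR during acidification, supported by rheometry. Gelators become NMR invisible as they assemble, so you can follow each separately in the wet gel, regardless of turbidity.

1. Measure each gelator's apparent pKa by titration. A gap approaching one unit or more favors sorting.
2. Prepare 0.5 mL samples in D2O with about one equivalent of NaOD, typically at 5 mg/mL of each gelator. That uses only 2.5 mg of each per run. Include an integration standard in a capillary.
3. Record a starting spectrum, add glucono-δ-lactone at about 5 to 10 mg/mL, and transfer to the tube immediately. Collect spectra every 5 to 10 minutes for several hours, logging pD in a parallel sample.
4. Repeat with each gelator alone, comparing against pD rather than time.
5. Run rheometry time sweeps on the key formulations with a small plate and solvent trap, looking for two stages of stiffening.

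Sequential signal loss, with each gelator behaving as it does alone, is good evidence of sorting. Simultaneous loss despite different individual onsets suggests coassembly.

NMR is ambiguous if the pKa values are close, and it cannot exclude the second gelator coating the first. For those cases, apply for small-angle neutron scattering, ideally with one gelator deuterated. Confocal is worthwhile only if you have a selective probe for each network.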